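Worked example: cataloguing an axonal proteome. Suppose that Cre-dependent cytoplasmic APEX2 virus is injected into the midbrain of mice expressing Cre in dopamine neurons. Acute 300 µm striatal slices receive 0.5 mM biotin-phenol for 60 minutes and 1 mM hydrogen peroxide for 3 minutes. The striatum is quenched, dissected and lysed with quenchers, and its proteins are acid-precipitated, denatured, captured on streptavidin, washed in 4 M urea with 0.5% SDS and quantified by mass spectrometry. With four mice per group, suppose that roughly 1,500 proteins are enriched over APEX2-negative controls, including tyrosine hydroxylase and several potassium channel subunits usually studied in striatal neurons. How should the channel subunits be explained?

Striatal neurons and glia greatly outweigh dopamine axons, so could they supply these subunits? Their proteins would have to be captured more heavily when APEX2 is present. However, Cre and the midbrain injection confine the enzyme to dopamine neurons, and its short-lived biotin-phenoxyl radicals cross membranes poorly. Denaturation and urea/SDS washes remove unlabelled binding partners, while endogenously biotinylated proteins and residual sticky proteins appear equally in the controls and so are not enriched. Tyrosine hydroxylase enrichment supports labelling of the intended compartment, and being studied in striatal neurons does not make a channel exclusive to them.

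The subunits are best explained as components of the dopamine axons themselves, labelled on their cytoplasmic faces.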